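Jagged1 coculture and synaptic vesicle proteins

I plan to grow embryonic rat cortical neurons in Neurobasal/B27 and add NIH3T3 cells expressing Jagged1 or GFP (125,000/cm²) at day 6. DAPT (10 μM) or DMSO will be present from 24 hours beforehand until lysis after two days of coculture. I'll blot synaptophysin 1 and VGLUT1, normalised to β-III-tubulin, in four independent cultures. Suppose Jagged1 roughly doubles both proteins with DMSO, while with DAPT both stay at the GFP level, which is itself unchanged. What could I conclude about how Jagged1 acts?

One concern with a strong ligand stimulus is that DAPT might leave enough Notch cleavage to sustain a response. That would matter if the induction had persisted. Here it disappears, so inhibition was evidently sufficient, and any leftover signalling is too small to affect the reading.

DAPT could instead suppress synaptic proteins through general toxicity. To explain the result, it would have to erase a twofold increase while leaving both proteins unchanged in GFP cocultures. With normalisation to a neuronal marker also accounting for the amount of neuronal material loaded, this is unlikely.

The remaining limit is specificity. DAPT inhibits γ-secretase in every cell in the dish, and the enzyme has many substrates, including APP and Jagged1 itself. Because the stimulus is a Notch ligand and the baseline is unaffected, Notch is much the likeliest relevant substrate. The drug alone cannot identify the receptor, however, or exclude a relay through glia or the fibroblasts.

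The supported conclusion is that Jagged1 raises synaptophysin 1 and VGLUT1 through a γ-secretase-dependent mechanism, most probably Notch cleavage and release of its intracellular domain, while basal levels do not detectably need that activity over this period. Assigning the effect specifically to neuronal Notch would require neuron-restricted receptor deletion, and the blots alone do not establish increased transcription or more synapses.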